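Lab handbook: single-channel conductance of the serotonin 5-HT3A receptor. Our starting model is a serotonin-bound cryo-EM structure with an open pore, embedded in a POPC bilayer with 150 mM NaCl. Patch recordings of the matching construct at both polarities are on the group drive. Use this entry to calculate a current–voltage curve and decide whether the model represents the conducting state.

1. Restrain the backbone at 5 kcal/mol/Å² for 5 ns, release over 20 ns, and equilibrate for 25 ns, so the surroundings settle.
2. **Run four 1 µs replicates without voltage or backbone restraints.** This step matters most. Despite an open pore, the deposited extracellular side entrances may be constricted, and freezing them can cut inward current severalfold. Retain serotonin with 0.25 kcal/mol/Å² distance restraints.
3. Discard frames until domain RMSDs, pore hydration, and pore, apical and lateral radii plateau, because relaxation can take hundreds of nanoseconds.
4. Pick at least two hydrated, open snapshots with typical entrances, since frames conduct differently. Choose before seeing currents to avoid bias.
5. Restrain each backbone to its own snapshot at 5 kcal/mol/Å² to prevent distortion under voltage. Include the deposited model as a control.
6. Run three 150 ns replicates each at 0, ±100 and ±250 mV, with field equal to voltage divided by box height.
7. Calculate current as net charge over time. Compare inward and outward slopes with recordings separately, because one can match while the other fails.

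Evidence for this procedure comes from one channel, so expect only partial agreement.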